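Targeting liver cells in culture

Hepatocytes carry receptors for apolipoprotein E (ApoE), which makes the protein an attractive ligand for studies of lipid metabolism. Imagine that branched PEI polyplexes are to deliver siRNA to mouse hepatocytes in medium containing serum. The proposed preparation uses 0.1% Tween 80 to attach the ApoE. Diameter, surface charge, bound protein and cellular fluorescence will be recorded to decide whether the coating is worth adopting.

Add ApoE without the Tween, and judge the result on hepatocytes. In serum-free glioma cells, this surfactant precoat eliminates PEI polyplex uptake despite increased ApoE binding and nearly normal size and charge. Liver cells in serum require their own check.

Start from the glioma recipe. Assemble 25 kDa PEI and siRNA at an amine-to-phosphate ratio of 7 in 10 mM HEPES, pH 7.2, for 30 minutes. Incubate with 12.5 µg/mL ApoE for one hour at room temperature. Apply 50 pmol of labelled siRNA per well of a 24-well plate for 24 hours. In your medium, compare trypan-blue-quenched fluorescence with uncoated polyplexes and free siRNA, testing any Tween with and without ApoE.

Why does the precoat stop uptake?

The surfactant is responsible, since it blocks PEI uptake on its own. Its mechanism is unknown. It might break up complexes in medium, shield them or act on cells.

PEI can enter without silencing, so also measure knockdown against scrambled siRNA. Adopt only a coating that beats uncoated polyplexes there.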